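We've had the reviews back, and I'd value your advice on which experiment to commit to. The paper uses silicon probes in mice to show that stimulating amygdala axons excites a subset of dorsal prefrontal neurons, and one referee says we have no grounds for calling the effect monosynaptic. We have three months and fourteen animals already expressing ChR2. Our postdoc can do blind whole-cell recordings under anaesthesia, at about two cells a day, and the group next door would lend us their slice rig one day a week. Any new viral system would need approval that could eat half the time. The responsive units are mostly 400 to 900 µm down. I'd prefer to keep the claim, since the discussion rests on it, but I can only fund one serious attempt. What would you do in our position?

I would commit to slices with TTX and 4-AP. It is the test referees expect, uses your existing animals, and avoids having to verify drug penetration to 900 µm in vivo.

- Use one animal weekly, allowing two for piloting, and aim for 20 to 30 cells from at least six animals at matching depths.
- Record EPSCs at −70 mV with 1 to 5 ms flashes. Show abolition in 1 µM TTX, rescue with 100 µM 4-AP, and block by 10 µM NBQX.
- Take a fresh slice for each drug sequence.

This establishes a direct connection to that population, so describe your individual probe units as putatively monosynaptic, supported by latency and jitter. I would choose in vivo patching only if the referee explicitly demands evidence in the intact animal, since it gives about one drug test per mouse. In that case, apply 1 mM TTX topically and confirm that current injection no longer evokes spikes. With strong light (about 20 mW), direct EPSPs should persist without 4-AP while indirect ones vanish.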